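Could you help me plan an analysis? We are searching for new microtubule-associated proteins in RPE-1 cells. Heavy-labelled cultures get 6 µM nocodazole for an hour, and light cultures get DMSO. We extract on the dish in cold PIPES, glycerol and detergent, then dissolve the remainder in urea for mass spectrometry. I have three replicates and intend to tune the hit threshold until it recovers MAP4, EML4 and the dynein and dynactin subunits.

First take dynein and dynactin out of your benchmark. They can become more abundant in this residue after nocodazole, as can BICD2 and LIS1, apparently by accumulating on the nuclear envelope. You harvest nuclei along with microtubules, so a ratio records the balance of gains and losses across both. Loosening the threshold to capture dynein would flood your list with background.

1. Verify that tubulin, MAP4 and EML4 go down.
2. Combine heavy and light residues equally, and compute normalised log2(heavy/light) across replicates.
3. Sort from most depleted upward. Test sliding windows of ten proteins for microtubule annotation enrichment, and draw the line where it vanishes for ten successive windows.
4. Make a second list of proteins that go up, prioritising complexes that move together. These may have relocated and may still bind microtubules.
5. Image candidates from both lists under DMSO and nocodazole, before and after extraction.

Stain DYNC1LI1 alongside them and examine the nuclear rim. The pattern is poorly charted across cell lines, so establish its size in your cultures.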